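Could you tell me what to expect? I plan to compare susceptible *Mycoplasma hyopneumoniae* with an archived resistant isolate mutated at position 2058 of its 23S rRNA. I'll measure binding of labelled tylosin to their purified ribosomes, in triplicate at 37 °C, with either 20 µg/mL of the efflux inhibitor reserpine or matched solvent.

A generous dose of any blocker raises the question of whether the preparation will stay healthy, since a damaged one gives misleading answers. In mouse cortex, for instance, silencing inhibitory neurons too strongly with light can leave activity lastingly abnormal, possibly concealing their real role. Your reserpine dose does inhibit *M. hyopneumoniae* growth and can imitate pump blockade in broth, which is why those assays start at 5 µg/mL.

But that artefact needs growing cells, and your tubes contain purified ribosomes. Nothing in your measurement depends on multiplication or acid production.

Go ahead as written. Expect weaker binding to the mutant ribosomes, because position 2058 lies in the drug's binding site. With no pumps to block, reserpine should not restore it.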